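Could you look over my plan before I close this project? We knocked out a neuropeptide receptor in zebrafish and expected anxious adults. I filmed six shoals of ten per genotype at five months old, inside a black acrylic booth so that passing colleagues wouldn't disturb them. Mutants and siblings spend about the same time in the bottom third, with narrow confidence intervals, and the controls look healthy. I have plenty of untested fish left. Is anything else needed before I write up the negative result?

The black booth is what catches my eye. It may shelter your mutants from the very exposure they overreact to, and that can hide even severe bottom-dwelling. Wild types may barely respond to enclosure, so good controls and narrow intervals cannot exclude this.

Run an exposed condition next. Stand the same transparent tank, filled to the same depth, uncovered on a table in mid-room. Try ceiling lighting of about 400 lux and a light panel 40 cm behind it. Don't assume that lining the booth in white would do. Alongside, run booth sessions at similar brightness, choosing shoal numbers from your existing variance. Give fresh shoals five minutes to acclimatise, then film for ten.

Score all three thirds, including in your old videos, because enclosure can reveal surface-dwelling. Using shoals as replicates, estimate mutant minus wild type in each setting and test whether those differences differ.

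Masking is documented for just one gene family, so your negative may hold. Cross-check with a single-fish novel tank test. If both settings' intervals exclude a meaningful effect, write it up and name the conditions.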